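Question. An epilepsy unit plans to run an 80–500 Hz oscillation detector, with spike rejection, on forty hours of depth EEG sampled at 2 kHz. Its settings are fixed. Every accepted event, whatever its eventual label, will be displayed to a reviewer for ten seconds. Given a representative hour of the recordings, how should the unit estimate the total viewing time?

Model answer. Brief events are being counted through a frequency band. Because their energy is spread widely, strong ones centred outside the band can be accepted, and some of these detections may well be gamma bursts below 80 Hz. That causes error when acceptance is treated as evidence of frequency, as when gamma is included in a reported ripple rate.

Here, however, every accepted event is displayed for the same time. A 65 Hz burst takes ten seconds, just as a 150 Hz ripple does, so relabelling it cannot change the total.

The unit should simply run the detector on the representative hour and use its count as it stands. Multiplying that count by forty, and then by ten seconds, gives the estimated viewing time.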